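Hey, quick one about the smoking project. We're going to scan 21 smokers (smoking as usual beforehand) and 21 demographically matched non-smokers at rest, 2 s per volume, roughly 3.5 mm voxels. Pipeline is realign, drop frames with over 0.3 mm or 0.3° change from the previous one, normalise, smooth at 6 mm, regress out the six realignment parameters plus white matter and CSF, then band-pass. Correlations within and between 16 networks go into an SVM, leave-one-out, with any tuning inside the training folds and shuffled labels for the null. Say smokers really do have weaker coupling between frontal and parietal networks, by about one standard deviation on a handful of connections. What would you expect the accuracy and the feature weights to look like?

Sixteen networks give about 136 features, of which perhaps five carry signal. With 21 people per group, each estimated group difference has a standard error of about 0.3 standard deviations. The true effects should stand out, but the largest chance differences will reach roughly 0.8. A classifier told which five connections mattered could approach 85% if they were independent, whereas one learning from all 136 will do appreciably worse.

Head motion deserves consideration because smokers may move more, and movement can weaken apparent long-range coupling. To drive classification, however, it would need to leave group differences comparable to the stipulated effect after frame censoring and regression of motion, white matter and CSF signals. Those steps leave some residue, but averaging across networks reduces local artefacts, and smoking as usual limits withdrawal restlessness. A small contribution is more likely than a dominant one. Comparing mean displacement and retained frames between groups would reveal an unusually large imbalance.

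The likeliest result is an accuracy of roughly 65 to 75%, with sampling uncertainty of ten points or more. The shuffled null should centre near or slightly below 50%, with its significance threshold in the mid-60s, so significance is plausible but not assured. With a linear SVM, several of the affected frontoparietal connections should rank near the top, with weaker coupling predicting smoking. They will be mixed with chance features and connections that cancel shared noise, so the weights should suggest the frontoparietal pattern without recovering the exact set.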